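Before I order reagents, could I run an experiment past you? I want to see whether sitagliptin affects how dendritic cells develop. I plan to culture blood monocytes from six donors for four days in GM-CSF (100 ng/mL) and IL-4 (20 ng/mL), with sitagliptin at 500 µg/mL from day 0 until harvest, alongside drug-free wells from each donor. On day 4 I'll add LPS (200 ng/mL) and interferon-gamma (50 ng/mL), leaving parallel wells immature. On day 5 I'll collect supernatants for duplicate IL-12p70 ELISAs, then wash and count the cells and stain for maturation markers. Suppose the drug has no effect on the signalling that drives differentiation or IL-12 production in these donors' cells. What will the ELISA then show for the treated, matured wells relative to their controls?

An ELISA measures total output per well, so I need to ask whether the drug could leave fewer producing cells even with signalling intact. Sitagliptin at 500 µg/mL is about 1 mM, roughly a thousand times therapeutic plasma levels, and five days is a long exposure. That makes toxicity worth weighing.

However, sitagliptin is fairly water-soluble and not especially reactive or membrane-disrupting, and exceeding the concentration needed to inhibit DPP-4 does not itself imply killing. These cells also barely divide, so growth inhibition would not compound into a cell deficit. Halving IL-12 through cell loss would require roughly half the cells to die. I can't exclude that from the dose alone, but I think a small loss is likelier, and your planned counts would expose a large one. I would include a viability dye in the staining, since washing removes some dead cells and total counts can include others.

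I therefore expect treated, matured wells to contain about as much IL-12p70 as each donor's drug-free matured wells, with immature wells near the detection limit. If IL-12 falls in proportion to viable cell recovery, I would read that as cell loss and lower the dose before claiming immune modulation.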